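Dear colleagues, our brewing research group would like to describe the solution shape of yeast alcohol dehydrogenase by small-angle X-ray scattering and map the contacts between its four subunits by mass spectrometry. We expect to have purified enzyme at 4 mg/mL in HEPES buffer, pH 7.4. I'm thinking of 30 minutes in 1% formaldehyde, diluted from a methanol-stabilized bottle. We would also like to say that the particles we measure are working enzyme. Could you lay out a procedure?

Run a pilot before committing the batch. In purified tubulin, microtubules, ovotransferrin and bovine serum albumin, 1% formaldehyde causes aggregation or disrupts assembly within ten minutes. Whether your dehydrogenase responds similarly is unsettled, but if it does, you would be modeling clumps or damaged tetramers, even with a convincing contact map.

1. Prepare three portions at 4 mg/mL in your HEPES buffer. Leave one untreated, give one 1% formaldehyde, and give the third only as much methanol as that dose brings with it. This separates the fixative's effect from its stabilizer's.

2. Examine each at 10 and 30 minutes. Dynamic light scattering will screen cheaply for aggregates, but judge shape by X-ray scattering, with a matching buffer blank for each portion.

3. Subtract the blanks and overlay the curves at equal protein concentration. Look for a rise at scattering vectors below about 0.5 nm⁻¹ and for fading of any oscillations present in the untreated enzyme.

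4. If methanol alone changes the curve, repeat the pilot with methanol-free formaldehyde.

5. If only the formaldehyde portion changes, first try the cross-linker bis(sulfosuccinimidyl)suberate, or BS³, which preserves overall shape in the four systems above. Dissolve it fresh in amine-free buffer at pH 7.4, start with 1 mM for 30 minutes, and quench with 20 mM Tris-HCl at pH 8. Repeat the scattering comparison and confirm linked subunits on a denaturing gel.

6. Should you need formaldehyde chemistry instead, try 0.1% (33 mM) for 20 minutes at most, and compare again. With tubulin, microtubules and ovotransferrin, this largely retains the curve but gives severalfold fewer identified links than 1%.

7. Assay ethanol oxidation in treated and untreated enzyme, since an intact outline does not establish catalysis.

If all three pilot curves coincide at both times, keep your original recipe for the shape measurement. Otherwise, prepare the main batch with the alternative that links the subunits and reproduces the untreated curve.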